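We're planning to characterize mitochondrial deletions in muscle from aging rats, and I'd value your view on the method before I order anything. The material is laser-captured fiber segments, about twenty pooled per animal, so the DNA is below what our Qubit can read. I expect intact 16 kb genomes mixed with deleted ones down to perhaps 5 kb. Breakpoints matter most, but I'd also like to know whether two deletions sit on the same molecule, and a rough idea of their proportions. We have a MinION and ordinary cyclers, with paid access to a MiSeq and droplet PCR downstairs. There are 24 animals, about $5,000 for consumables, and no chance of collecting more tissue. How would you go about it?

I'd use limiting-dilution long-range PCR and the MinION, with droplet PCR for proportions. Bulk PCR favors the shortest genomes and creates chimeras that mimic linked deletions.

Lyse with proteinase K, heat-inactivate, skip purification and reserve half. Measure copies by droplet PCR, comparing a rarely deleted site, such as 12S, with ND4.

Distribute roughly 0.5 amplifiable genomes per well across 96 wells per animal. Run about 40 cycles in 10 µL, with back-to-back primers in a retained region and 15-minute extensions. Pool positives, barcode by animal, and confirm linked deletions from their original wells. Two flow cells plus reagents should just fit your budget.

Pilot on comparable practice tissue first. This sampling misses rare deletions, so add bulk PCR for breakpoint discovery, or use shorter amplicons if the DNA proves fragmented.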